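Picture four bands on a gel where you expected two. You have amplified a long and a short splice variant together, and some strands have paired with the wrong partner. Those hybrids lag behind, probably because of their unpaired loops, and look just like two new transcripts.

Now picture one clean radioactive spot from a lipid digested with bee venom phospholipase. Some of the product may have lost its labelled phosphate, probably through a contaminating phosphatase, so an extra lipid goes unseen. One readout shows too many species and the other too few, but both procedures have made something that nobody ordered.

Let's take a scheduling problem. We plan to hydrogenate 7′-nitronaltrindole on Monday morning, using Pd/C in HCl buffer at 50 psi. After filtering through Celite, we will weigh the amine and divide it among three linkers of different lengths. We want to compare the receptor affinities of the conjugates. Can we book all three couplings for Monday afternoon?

That timetable assumes that an active catalyst and a complicated molecule will give exactly one product. Yet the conditions reach every group in the molecule. Our hydrogenation, like the PCR, can create an extra species, and our balance, like the radioactive spot, won't reveal it. We would overestimate our amine and carry an impurity into all three couplings.

You couldn't guess its identity from those examples, whose chemistry is quite different. In HCl buffer, this reduction can give a monochlorinated amine, with the chlorine probably on the phenol ring. We don't know how it forms or how much to expect. It can still couple, though, so our affinities might describe mixtures.

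So change Monday's plan. Reduce the free base in acetic acid, and reserve the afternoon for positive-ion LC-MS. Find the target at 430.21. If there is another peak, don't assume that it is over-reduced material, two units heavier. Look 34 units up, for 464.17 and 466.17 at about three to one. Book the couplings for after that check, leaving time to remove any chlorinated amine.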